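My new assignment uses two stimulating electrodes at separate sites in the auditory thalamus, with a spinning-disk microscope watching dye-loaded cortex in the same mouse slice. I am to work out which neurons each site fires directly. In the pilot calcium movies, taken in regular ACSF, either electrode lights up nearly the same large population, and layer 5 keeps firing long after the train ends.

That lingering discharge suggests both sites ignite UP states, so the overlap could just be shared network activity. Gentler shocks are tempting, but direct spikes often drop out before these bursts do. That ordering is thinly documented, so I will sweep the current to check.

For each electrode, I need a current that always triggers bursts in regular ACSF and never in high-divalent ACSF (4 mM CaCl₂ and 4.2 mM MgCl₂, without phosphate or sulfate). Once I see that each early field potential survives the switch unchanged, I will make both maps in high divalents.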